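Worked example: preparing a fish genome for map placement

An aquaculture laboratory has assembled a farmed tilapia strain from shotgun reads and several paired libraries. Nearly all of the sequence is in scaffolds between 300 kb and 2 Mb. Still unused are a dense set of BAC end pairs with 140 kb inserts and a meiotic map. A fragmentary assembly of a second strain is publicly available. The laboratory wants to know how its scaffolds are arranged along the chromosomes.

The choice of procedure depends on insert length divided by typical scaffold length. At a ratio of about four to six, linked scaffolds usually have several others between them. Separate chains then form over the same region, and its length is counted more than once. The remedy is to establish shorter-range connections beforehand, for instance by adopting the order and orientation implied by a related strain. Once the ratio falls to about one, this precaution becomes unnecessary.

For the tilapia, even a 300 kb scaffold gives 140/300, or less than one half. No such scaffold fits between the ends of a clone. Conventional BAC scaffolding is therefore appropriate, and the second strain is not required.

The analyst maps the end reads, removes ambiguous placements, and merges scaffolds wherever a minimum of two clones support the same arrangement. The resulting super-scaffolds are assigned to chromosomes through their markers. Routine validation follows: the overall span should be close to the expected genome size, and marker positions should advance in step with the meiotic map.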